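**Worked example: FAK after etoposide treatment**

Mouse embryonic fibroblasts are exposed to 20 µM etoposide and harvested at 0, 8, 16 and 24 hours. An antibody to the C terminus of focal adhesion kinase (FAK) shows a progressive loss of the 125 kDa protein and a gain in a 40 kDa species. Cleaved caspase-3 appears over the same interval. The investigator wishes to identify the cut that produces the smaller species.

The customary approach, mutating candidate aspartates, assumes a cut that has not been demonstrated. DNA damage can induce FAK-related non-kinase (FRNK), a 40 kDa protein sharing FAK's C terminus, from an internal promoter while FAK is independently lost. Endogenous FRNK would appear whichever mutant was expressed, and active caspases do not distinguish the explanations.

First, repeat the treatment in fibroblasts lacking full-length FAK, verifying that their allele disrupts an upstream exon and spares the FRNK transcription unit. A band that still appears cannot be a FAK fragment. Map sites only if the band requires FAK.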